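Preparations of respiratory syncytial virus used in antibody tests are meant to display a surface protein in its original shape. During a few days of refrigeration, however, most of it can refold irreversibly. Total protein remains detectable, and fixative preserves the original shape only if applied early.

The enzyme ACE2, secreted by insect cells, loses its purification tag during culture, probably by clipping it off itself. Plenty of protein is present, but little can be recovered. Both products start out right and are altered while they sit, so late protection fails.

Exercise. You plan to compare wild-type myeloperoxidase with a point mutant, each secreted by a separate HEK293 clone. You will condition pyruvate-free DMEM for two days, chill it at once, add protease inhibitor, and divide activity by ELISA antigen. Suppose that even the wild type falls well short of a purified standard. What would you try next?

Solution. Every precaution here begins after the protein has spent up to two days unguarded. Activity corresponds to the lost shape or tag, and antigen to the reassuring total. The agent must be learned separately: it is hydrogen peroxide, produced by cells and light-exposed medium. It permanently inactivates myeloperoxidase to an extent that varies by clone, so an apparent effect of the mutation may be an effect of the culture.

Repeat the experiment with catalase present throughout, in complete medium kept dark and changed every 24 hours. Titrate from 0.5 µM until specific activity levels off in both clones, retaining unprotected controls, and add 50 nM at collection. Capture the enzyme on antibody-coated wells and wash, since leftover catalase would consume the assay's peroxide. Confirm that protected wild type approaches the standard before interpreting the mutant.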